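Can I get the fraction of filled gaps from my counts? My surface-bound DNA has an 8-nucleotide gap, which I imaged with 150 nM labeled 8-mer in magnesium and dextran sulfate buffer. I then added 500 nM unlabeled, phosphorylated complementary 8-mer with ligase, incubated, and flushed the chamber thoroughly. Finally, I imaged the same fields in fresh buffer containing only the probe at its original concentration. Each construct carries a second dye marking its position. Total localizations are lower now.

Yes, ordinary site counting works here.

Counts become harder to interpret when free complementary oligo shares the solution with the probe. At 100–600 nM, it can shorten probe visits even without a designed toehold, so the signal falls for more than one reason. That calls for measuring dwell and frequency across matched and mismatched titrations. However, you flushed the oligo out before imaging. What remains is ligated in place and cannot disturb a probe in another gap. Filled gaps are dark, and open ones should behave as before.

1. Align the movies using the marker dye. Keep only constructs present in both, so that detached DNA is not scored as filled.

2. Select constructs that showed plenty of visits before ligation. Poorly sampled ones could appear silent by chance.

3. Analyze equal recording times with identical detection settings, and estimate background from areas without DNA.

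4. Count the selected constructs that still show repeated binding above background. The filled fraction is f = 1 − N_after/N_before, where N is the number of active constructs.

5. Cross-check with f = 1 − L_after/L_before, where L is the background-corrected localization total for that same set. The estimates should agree within sampling error.

6. Put a second chamber through the procedure without ligase. Binding should recover after the flush, confirming that unligated oligo washes away and that handling alone does not silence sites.

Reports of dwell shortening vary among labs even with free oligo present, and you can check your own case by comparing dwells at the surviving sites before and after ligation. Expect them to match. You do not need a competitor titration or an extra kinetic term to report the filled fraction.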